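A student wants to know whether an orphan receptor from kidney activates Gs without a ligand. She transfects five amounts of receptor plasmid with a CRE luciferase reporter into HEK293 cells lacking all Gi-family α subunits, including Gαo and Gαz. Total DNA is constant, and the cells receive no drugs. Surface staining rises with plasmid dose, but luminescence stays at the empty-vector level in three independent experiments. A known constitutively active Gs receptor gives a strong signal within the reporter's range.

Before interpreting an unchanged reporter signal, ask whether anything could have offset a rise. CRE activity reflects the balance of stimulation and inhibition at adenylyl cyclase. In ordinary cells, a receptor that activates both Gs and Gi can appear silent at every plasmid dose, particularly at intermediate cyclase stimulation. Resolving that ambiguity takes several forskolin concentrations and removal of each pathway in turn.

These cells, however, have no Gi-family α subunits, so the receptor cannot use them to oppose Gs. Pertussis toxin would have no target, and the unstimulated background already favors seeing an increase. The usual analysis is sufficient.

Within each experiment, divide mean receptor luminescence by mean empty-vector luminescence. Plot this ratio against plasmid dose, with confidence intervals calculated across the independent experiments. The staining shows that the receptor reached the surface, and the positive control shows that Gs signaling was measurable.

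The student should report no detectable constitutive Gs activity over the expression range tested. Her conclusion does not extend to other G proteins or to activation by a ligand.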